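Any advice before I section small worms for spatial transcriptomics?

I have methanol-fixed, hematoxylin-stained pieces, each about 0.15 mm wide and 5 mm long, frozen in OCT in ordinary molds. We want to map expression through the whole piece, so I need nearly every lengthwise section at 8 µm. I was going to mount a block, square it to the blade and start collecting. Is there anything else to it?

**Best answer:** Yes, re-embed the worm on a surface your blade has already cut. Squaring the block does nothing about a worm that froze tilted or bowed inside it. Full-length sections number about (diameter − length × tan(tilt))/thickness, so one degree costs you over half of a possible 18.

Freeze plain OCT on the chuck and cut a flat area larger than the worm. Lock the head angle and mark the chuck's rotation. Free the piece from its block, keeping it cold, and remove all the old OCT you can, since a lump underneath tilts it again. Lay it down with its entire length touching, softening it just enough to settle if bowed. Add a little chilled OCT and freeze at once without melting the bed. Retract the head, reseat the chuck at the mark, let the temperature settle, and collect from the first trace. Both ends should show within a few cuts.

The evidence for better sections and unharmed RNA is limited, so practice on spares and compare RNA integrity with and without the transfer.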